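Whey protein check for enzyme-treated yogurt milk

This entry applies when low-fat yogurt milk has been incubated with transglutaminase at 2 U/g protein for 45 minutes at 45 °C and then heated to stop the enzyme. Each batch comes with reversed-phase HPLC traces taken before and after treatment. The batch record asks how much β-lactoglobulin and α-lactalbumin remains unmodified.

1. Do not accept undiminished peaks as proof of survival. Whey peaks can grow while monomers disappear, probably because cross-linked products elute beneath them.
2. Divide each area by that of an identically heated, enzyme-free control. Ratios clearly above one reveal interference, while ratios near one may conceal loss.
3. Run both milks on non-reducing SDS-PAGE, because separation by size resolves monomers from cross-linked products. Fainter whey bands indicate modification, and calibrated densitometry gives the percentage.
4. Without that confirmation, record the areas and write "preservation unconfirmed."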